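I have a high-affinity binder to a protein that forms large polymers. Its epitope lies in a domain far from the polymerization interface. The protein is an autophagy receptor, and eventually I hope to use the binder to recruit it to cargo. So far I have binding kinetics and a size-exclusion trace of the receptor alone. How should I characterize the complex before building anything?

Run an assembly-defective mutant alongside the wild-type receptor, and see whether saturating binder moves the wild type toward it. A distant epitope does not ensure that polymers survive. With p62, a UBA nanobody can undo PB1-dependent assembly, so the complex elutes later despite the extra mass. That is one binder, and yours could behave differently.

Titrate to an excess over subunits, with free binder well above the dissociation constant, and include a binder-only run. Collect from the void through free binder, concentrating on fractions at and just before the mutant. Use gels to verify that the missing receptor returns intact, which separates disassembly from precipitation or cleavage.

Confirm by counting large particles in negative stain and cellular puncta with and without bafilomycin A1, remembering that blocking ubiquitin binding can also reduce puncta.

Then choose your cargo accordingly. Capture requires clustered LC3-interacting motifs, so a disruptive binder may work only on dense targets such as mitochondria. For soluble cargo, look for a binder that leaves the polymers intact.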